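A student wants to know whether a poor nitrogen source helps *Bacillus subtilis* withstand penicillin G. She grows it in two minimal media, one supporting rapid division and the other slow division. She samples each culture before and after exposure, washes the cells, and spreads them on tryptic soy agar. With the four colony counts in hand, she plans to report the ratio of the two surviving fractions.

**1. What must be true for her ratio to measure protection?**

Agar must detect the same share of survivors from both cultures. However, wall-damaged cells that would recover in their own liquid medium can die on rich plates. If fast growers are undercounted fiftyfold and slow growers hardly at all, protection is exaggerated about fiftyfold.

**2. How should she count instead?**

She should use most probable number (MPN). She washes each sample, restores its volume in its own medium without penicillin, and prepares at least three tenfold series in that medium, extending to wells that stay sterile. Once no further wells become turbid, she looks up the pattern in an MPN table and divides by the pretreatment MPN. Triplicate wells leave about fivefold uncertainty either way, so small effects need more wells and independent cultures.

**3. Could her plates still be adequate?**

Yes, because the evidence comes mostly from ampicillin-treated *E. coli*. She should plate the same suspensions and accept colony counts only where they match MPN, checking each medium separately, before and after treatment.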